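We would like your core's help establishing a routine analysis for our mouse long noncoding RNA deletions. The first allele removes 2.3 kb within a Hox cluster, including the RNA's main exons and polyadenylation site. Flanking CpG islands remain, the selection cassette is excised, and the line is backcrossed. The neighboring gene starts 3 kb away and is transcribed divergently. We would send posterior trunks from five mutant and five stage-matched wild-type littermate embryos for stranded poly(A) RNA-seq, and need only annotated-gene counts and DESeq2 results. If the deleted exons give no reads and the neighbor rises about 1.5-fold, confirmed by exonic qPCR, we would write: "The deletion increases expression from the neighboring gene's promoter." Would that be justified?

I have a claim about a promoter and two measurements of exonic RNA. Cassette excision removes the worry about an inserted promoter, while backcrossing and stage-matched littermates limit background and timing effects. Five per group could reasonably resolve a 1.5-fold change, so I will take the rise as real and ask where the extra RNA begins.

Gene counts stand in for promoter output when the reads over a gene come from transcripts starting at that gene. The annotation describes an intact chromosome, though, and this deletion removes a transcript boundary in a tightly packed cluster.

My first concern is the lost polyadenylation site. If the noncoding RNA still initiates, it may run on, but divergent transcription carries it away from the neighbor, and stranded counting would separate it anyway. That cannot directly supply the extra counts.

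But the deletion removes both strands. Anything starting beyond it and heading toward the neighbor is on the neighbor's own strand. That is plausible here, since Hox genes share an orientation and the retained CpG islands are potential promoters. If such a transcript normally ends within the missing 2.3 kb, it could now cross the remaining few kilobases, run or splice into the neighbor, and use its polyadenylation site. I do not know that this happens, but nothing stated excludes it.

Would I notice? That RNA would survive poly(A) selection, count toward the neighbor and amplify in exonic qPCR. An amount equal to half the normal message would give the whole rise with no change at the neighbor's promoter. The deleted exons would still be empty. The distinguishing evidence would lie in upstream reads and novel junctions, which the count table discards.

So I would not accept the sentence on those results. I would sequence as planned and add strand-specific coverage and splice-junction inspection across the locus to the routine, using the same reads. I would report that "the deletion increases RNA containing the neighboring gene's exons," and name the promoter only if a quantitative assay of capped 5′ ends shows more transcripts starting there.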